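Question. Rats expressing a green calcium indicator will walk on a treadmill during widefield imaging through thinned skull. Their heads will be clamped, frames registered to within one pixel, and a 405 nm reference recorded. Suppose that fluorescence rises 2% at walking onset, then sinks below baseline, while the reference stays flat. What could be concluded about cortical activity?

Model answer. Image displacement is the obvious concern, but clamping and registration address it. However, the light crosses a coloured material whose amount can vary, and such variation masquerades as change in the target. Bacteria that lighten a dark growth medium, for instance, can seem not to grow when judged by optical density. Here the pigment is haemoglobin, and shifts in blood could imitate both activation and suppression.

The neural contribution is therefore undetermined. In mice with cleared skulls, running can give this time course with calcium-insensitive GFP alone, and a flat 405 nm trace does not exclude it. In rats this is a suspicion, to be tested in GFP-only animals matched for preparation, expression, speed and processing. Accept only responses clearly exceeding theirs. Glass windows would still need this control, since in mice they largely remove the rise but leave the decline.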